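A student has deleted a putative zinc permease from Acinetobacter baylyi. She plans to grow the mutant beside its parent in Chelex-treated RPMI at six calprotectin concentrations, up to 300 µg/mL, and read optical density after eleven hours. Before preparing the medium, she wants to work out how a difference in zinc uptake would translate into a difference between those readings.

Approximate growth as min(Z, M), where Z and M are the growth that zinc and manganese each permit. Losing a zinc permease lowers Z, but calprotectin lowers both. Once M falls below both strains' Z, each grows to M and the defect vanishes.

She must therefore raise M alone, running her main series with 25 µM manganese and no added zinc. Her top dose binds only 300/24 = 12.5 µM manganese, leaving a surplus.

Findings differ between laboratories, so she should first check that this medium supports both strains and separates them under calprotectin.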